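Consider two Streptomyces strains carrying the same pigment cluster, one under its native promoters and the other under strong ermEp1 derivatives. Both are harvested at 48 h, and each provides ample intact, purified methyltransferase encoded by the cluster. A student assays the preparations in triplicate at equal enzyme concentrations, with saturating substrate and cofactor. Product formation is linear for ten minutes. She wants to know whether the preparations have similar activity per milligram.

Harvest time needs special care when comparing culture titers after promoter replacement, because production may start later and last days longer. Here, however, the measurement uses equal amounts of purified enzyme. The promoters govern neither the start nor the duration of the reaction in the tube, so the ordinary comparison is appropriate.

Fit product formed against time, subtract the slope of an enzyme-free blank, and divide by the milligrams of enzyme added. Report the ratio of the two specific activities with its confidence interval. The existing preparations are sufficient.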